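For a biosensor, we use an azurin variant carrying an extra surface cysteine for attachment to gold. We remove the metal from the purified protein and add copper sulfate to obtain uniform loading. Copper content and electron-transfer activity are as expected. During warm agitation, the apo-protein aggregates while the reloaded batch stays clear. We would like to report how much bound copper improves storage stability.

A quick comparison could credit bound copper with stability that comes from a damaged cysteine. Consider what happens in the loading tube. Some copper enters the binding site, while copper in solution can catalyze oxidation of the exposed thiol. Metal analysis and electron transfer report on the site, so both can pass. Your samples may thus differ in two ways, and one comparison cannot separate them.

It follows that you need a thiol count and a sample that skipped loading. Keep some azurin as isolated and measure its metals. Label all three preparations with maleimide-PEG in SDS and compare gel shifts, using the as-isolated lane as the reference because buried cysteines may label incompletely. If labeling drops, look for +32 or +48 Da by intact mass, and try relabeling after reduction and reductant removal.

Then test reloaded azurin under conditions that aggregate the as-isolated protein, and strip a portion again. Intact thiols and restored aggregation support protection by copper. Otherwise, report as-isolated versus apo, with occupancies. The link between oxidation and blocked aggregation is correlational and comes from SOD1, so let these controls decide for azurin.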